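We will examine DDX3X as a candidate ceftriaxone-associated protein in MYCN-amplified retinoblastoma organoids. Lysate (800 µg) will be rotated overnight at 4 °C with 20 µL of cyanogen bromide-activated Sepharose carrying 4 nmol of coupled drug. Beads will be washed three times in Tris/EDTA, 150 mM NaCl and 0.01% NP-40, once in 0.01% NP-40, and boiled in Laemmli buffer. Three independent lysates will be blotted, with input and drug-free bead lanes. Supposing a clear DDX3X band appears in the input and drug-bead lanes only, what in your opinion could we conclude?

The empty drug-free lane argues against DDX3X simply sticking to Sepharose, and three independent lysates would establish reproducibility. DDX3X binds RNA and many proteins, so these mild washes could preserve a complex in which something else contacts the drug. That would matter for a claim of direct binding, but the proposal only seeks an associated candidate, and capture through a partner still qualifies. The beads carry roughly 200 µM drug, so the band would not imply high affinity. Competition with free ceftriaxone and binding to purified DDX3X would be the natural next experiments.

We could conclude that DDX3X from these organoid lysates associates, directly or indirectly, with immobilised ceftriaxone and merits follow-up as a candidate.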